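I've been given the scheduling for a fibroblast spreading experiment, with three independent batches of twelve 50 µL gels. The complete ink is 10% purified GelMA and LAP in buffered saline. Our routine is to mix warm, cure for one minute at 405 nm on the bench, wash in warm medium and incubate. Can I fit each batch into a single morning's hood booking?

A short cure followed directly by warming makes me ask what remains unreacted. Gels can set while still full of small toxic molecules. In inks containing dimethylacrylamide, warmth makes that residue much more lethal, probably by hastening uptake, so I would have to allow time for curing and washing at 4 °C.

But that requires a small toxic monomer, and this ink has none. Its polymerisable groups are attached to gelatine chains, so incomplete conversion leaves no free comonomer for cold to protect against.

I'll book three ordinary mornings, harvest cells for each, and cure on the bench and wash warm as usual.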